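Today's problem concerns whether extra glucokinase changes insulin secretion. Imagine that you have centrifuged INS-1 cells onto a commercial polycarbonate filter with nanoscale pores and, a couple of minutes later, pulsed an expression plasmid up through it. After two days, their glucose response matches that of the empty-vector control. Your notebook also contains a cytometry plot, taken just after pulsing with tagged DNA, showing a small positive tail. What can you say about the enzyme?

You can say almost nothing yet, because that small tail tells you that most of the secreting cells never received the gene.

We like to imagine the centrifuge pressing each cell onto the pores like a plug into a drain. Yet the material still matters enormously. On polycarbonate, whether bare or treated with PVP, these cells take up very little. On alumina they take up far more, probably because they grip it quickly enough to seal. Would fibronectin do? It serves cells cultured on a membrane for hours, but do not count on it within minutes.

So your first and most important step is to lay down about 12 nm of alumina by atomic layer deposition at 90 °C. Choose nominal 200 nm pores at about 0.6% porosity. The coating narrows them by 24 nm, although narrowing does not account for the benefit.

Second, spin about 2,700 cells per square millimetre at 200g for one minute. Set the membrane on labelled plasmid at 0.2 mg/ml in water.

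Third, with electrodes 0.5 mm apart, give two 40-second trains of 28 V, 200 µs pulses at 40 Hz.

Fourth, measure uptake immediately, alongside your old filter handled with the same delay. Should uptake disappoint, look for clumping over the next few hours before you turn up the voltage.

Fifth, reseed a known number, and measure expression and total cells at 48 hours. Include untreated cells and cells pulsed without plasmid. Cells that float away escape your viability stain, and their absence could masquerade as reduced secretion. If counts fall, try less DNA, accepting that more cells may receive none.

Remember that this advice rests on one cell line, that the fibronectin evidence is sparse, and that sealing is inferred from much slower imaging. Establish your own efficiency, and then compare secretion per cell.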